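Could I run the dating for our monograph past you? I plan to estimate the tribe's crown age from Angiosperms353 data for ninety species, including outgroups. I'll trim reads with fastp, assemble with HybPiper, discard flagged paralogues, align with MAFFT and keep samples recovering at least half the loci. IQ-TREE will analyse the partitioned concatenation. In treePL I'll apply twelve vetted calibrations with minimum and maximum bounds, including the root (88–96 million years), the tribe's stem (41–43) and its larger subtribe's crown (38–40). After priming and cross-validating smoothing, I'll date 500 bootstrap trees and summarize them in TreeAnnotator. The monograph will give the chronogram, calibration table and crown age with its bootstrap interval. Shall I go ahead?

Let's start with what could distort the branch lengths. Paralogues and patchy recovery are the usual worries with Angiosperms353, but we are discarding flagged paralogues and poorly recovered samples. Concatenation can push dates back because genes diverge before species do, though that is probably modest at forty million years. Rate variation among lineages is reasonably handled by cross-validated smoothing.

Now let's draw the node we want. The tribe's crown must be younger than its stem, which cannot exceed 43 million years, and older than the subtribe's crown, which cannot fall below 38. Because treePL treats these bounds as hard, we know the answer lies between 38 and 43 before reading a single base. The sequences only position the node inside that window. Does it matter, then, that all 500 bootstrap trees inherit one assembly, alignment and completeness filter? It would if the age were extrapolated from a single distant calibration. The date would then scale roughly with the ratio of crown depth to calibrated depth, and processing that stretched outgroup branches could move it greatly without changing the topology or widening the interval. Here we have calibrations immediately above and below the node. A different alignment could only move it within a five-million-year window, so rebuilding and re-dating the dataset would add little.

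That puts the weight on the calibrations, which is reasonable because they have been vetted and are our closest evidence for this node's age. Removing them would leave us more exposed to errors in branch lengths and rates. The bootstrap does not measure uncertainty in the bounds, but a sentence beside the calibration table can make that clear.

I would go ahead as planned. When we give the crown age, we should say that the neighbouring calibrations confine it to 38–43 million years and that its bootstrap interval is conditional on them.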